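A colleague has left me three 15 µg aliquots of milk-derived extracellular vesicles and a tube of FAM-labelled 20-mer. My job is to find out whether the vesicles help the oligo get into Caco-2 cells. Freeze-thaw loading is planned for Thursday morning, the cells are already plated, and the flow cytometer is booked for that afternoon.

I would normally spin out the unbound oligo, but ultracentrifuging an aliquot this small could cost me virtually the whole vesicle signal. Dark cells would then tell me nothing.

Since I have not verified recovery, each loading reaction goes onto cells intact. With 1 nmol in a final 250 µL, my comparison wells need 4 µM oligo alone in matching buffer. The fluorescence above those wells is my vesicle-dependent signal.

The warning rests on limited evidence, so with spare material I would compare capture-bead fluorescence before and after spinning.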